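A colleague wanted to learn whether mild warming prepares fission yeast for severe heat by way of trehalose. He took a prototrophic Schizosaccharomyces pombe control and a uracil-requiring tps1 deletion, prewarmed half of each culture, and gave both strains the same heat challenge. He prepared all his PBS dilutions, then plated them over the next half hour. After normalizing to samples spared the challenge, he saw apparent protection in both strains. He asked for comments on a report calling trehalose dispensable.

The conclusion is premature, chiefly because of that half hour in buffer. Trehalose-deficient Candida albicans can lose viability in PBS within 20 minutes, apparently through hypoosmotic shock. Fission yeast may behave differently, but he should find out.

His normalization does not settle the matter. With d as the proportion that survives dilution:

Observed survival = actual survival × d(heated)/d(unheated).

Heat injury could change d, and prewarming could change it again. This could create or conceal protection, with excellent agreement between repeats. I recommend the following.

1. Obtain prototrophic strains with matching markers. Trehalose is made from UDP-glucose, so a uracil requirement is a possible confounder.
2. Check recovery before any further survival assays. Dilute each strain into PBS, fresh growth medium and 1 M sorbitol, wait the full half hour, and plate. Express each count as a fraction of the medium count. Include untreated, prewarmed, challenged, and prewarmed then challenged cells, since differences among them produce the bias.
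3. Unless sorbitol performs poorly, use it, sterile, for every dilution and wash of both strains. Starting at 10⁷ cells/ml, four serial transfers of 100 µl into 900 µl yield roughly 100 colonies from 100 µl. Spread without delay, and plate earlier tubes too for heated samples.
4. Adjust the challenge for each strain so that better and worse survival are both detectable. The mutant may need a shorter exposure. Within a strain, give prewarmed and naive cells the same challenge.
5. Assay trehalose both before and after the challenge, since sampling after pretreatment alone can miss accumulation during stress.

If PBS leaves recovery intact in every group, he can continue using it. Otherwise the counts need replacing, as there is no standard correction. Should the answer change after he alters strains, exposure and diluent together, he cannot attribute the change solely to PBS.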